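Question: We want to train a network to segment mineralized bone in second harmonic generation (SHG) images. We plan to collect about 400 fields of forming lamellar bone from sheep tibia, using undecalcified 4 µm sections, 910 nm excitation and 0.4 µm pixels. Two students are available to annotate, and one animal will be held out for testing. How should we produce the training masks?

Best answer: Start with the fact that your label describes something your images don't directly measure. In that position annotators substitute a visual cue, usually that more signal means more of the material. If the cue is wrong, they all err together, so good agreement between them proves little.

SHG comes from ordered collagen, whereas your masks are supposed to show mineral. Your students will probably trace the outside of the bright tissue, taking in any unmineralized band along it. The network would learn a front displaced toward the marrow, and still score well on the held-out animal, whose masks would contain the same mistake.

In thin undecalcified sections, expect deep osteoid to be brighter than the mature bone next to it, even though it is poor in fibrils. This rests on little material so far, and attenuation by mineral is only a proposed explanation. The band is around 8 µm wide, but it varies and is sometimes absent, so you can't just trim twenty pixels off every mask.

Make the masks from mineral maps. Acquire SHG on unstained sections without saturating the osteoid, then take backscattered electron images of the very same sections. Serial sections won't match closely enough. Use osteocyte lacunae as control points, because fitting the tissue outlines could pull the mineral edge onto the osteoid edge. Transfer the mineral outline as your bone mask, and give the bordering SHG-positive, mineral-poor band its own provisional osteoid class.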